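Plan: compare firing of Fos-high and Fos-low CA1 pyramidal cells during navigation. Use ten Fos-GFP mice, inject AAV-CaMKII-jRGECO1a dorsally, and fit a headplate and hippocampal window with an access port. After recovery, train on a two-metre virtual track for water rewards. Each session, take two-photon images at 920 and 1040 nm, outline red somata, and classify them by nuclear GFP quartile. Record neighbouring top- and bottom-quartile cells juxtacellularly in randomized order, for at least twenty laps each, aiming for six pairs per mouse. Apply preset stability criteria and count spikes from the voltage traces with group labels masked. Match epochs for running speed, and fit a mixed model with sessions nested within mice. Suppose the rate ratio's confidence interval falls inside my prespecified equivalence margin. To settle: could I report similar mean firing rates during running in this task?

Two groups can look alike because the measurement has blurred them, so I want to know what could pull this ratio towards one. Calcium indicator saturation could hide differences in burst firing, but jRGECO1a only supplies cell outlines here. Spikes are counted from juxtacellular voltage, which resolves individual events within bursts. Calcium buffering might alter excitability somewhat, although both groups carry the indicator and I see no particular reason for it to erase a difference.

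Misclassification would be harder to notice. The red indicator can produce some green fluorescence, and imaging depth affects brightness. However, the indicator is largely excluded from the nucleus, where GFP is scored, and neighbouring cells share similar optical conditions. Comparing extreme quartiles further reduces the chance of swapping labels. GFP also lags behind Fos induction, but cells are classified afresh each session, and the question concerns how cells with those reporter levels fire, without any claim about what originally induced them.

Next I consider whether recording could select only active cells from each group. That would be a serious risk if cells were found by listening for spikes, because many CA1 pyramidal cells are nearly silent on a given track. Here they are chosen from images and retained under preset stability criteria. Randomized order spreads drift and satiety across groups, while speed matching addresses the main behavioural influence on rate. Skewed firing rates and clustering within mice would tend to widen the modelled interval, making equivalence harder to establish.

I would go ahead as planned, and I am reasonably confident that the risk of artificial similarity is small. If the interval falls inside the prespecified margin, you could report that Fos-GFP-high and Fos-GFP-low cells had similar mean firing rates, within that margin, during running in this task. That statement leaves open whether they differ in spatial tuning, bursting or activity during rest.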